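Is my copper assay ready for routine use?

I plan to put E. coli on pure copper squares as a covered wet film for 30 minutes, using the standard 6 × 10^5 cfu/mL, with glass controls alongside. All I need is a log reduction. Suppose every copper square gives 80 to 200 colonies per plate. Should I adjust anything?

Keep your inoculum, and calculate R = log10(control count / copper count), correcting for dilution.

Adjustment becomes useful when survivors are too scarce to count. A denser suspension is then workable, since the 30-minute log kill of E. coli in wet films on copper metal doesn't detectably fall between about 10^5 and 10^9 cfu/mL. You would fix pre-culture and timing, which both affect killing, and compare densities side by side, as labs' findings vary.

Countable plates from every square put you within the measuring range already. Go ahead as planned.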